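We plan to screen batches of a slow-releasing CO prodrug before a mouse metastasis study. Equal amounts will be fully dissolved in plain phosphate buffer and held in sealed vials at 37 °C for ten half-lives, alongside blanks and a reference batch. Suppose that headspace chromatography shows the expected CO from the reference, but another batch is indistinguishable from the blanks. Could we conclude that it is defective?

**Best answer:** People will ask whether you waited long enough, but ten half-lives allows essentially complete release from a sound batch.

The subtler issue is that you would be rejecting something because a total failed to rise. That is unsafe whenever a large, variable background shares the signal and can hide an addition. It is probably why prodrug doses that slow metastasis can leave lung CO looking unchanged, since the organ already holds plenty.

For that to happen, though, there must be a background pool. Plain buffer has no cells making CO and no hemoproteins storing it. Essentially all the CO in your vials must come from the compound, and the reference shows that you can detect it. So yes, that batch would be failing to release CO as it should. Reject it and proceed with those that match the reference.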